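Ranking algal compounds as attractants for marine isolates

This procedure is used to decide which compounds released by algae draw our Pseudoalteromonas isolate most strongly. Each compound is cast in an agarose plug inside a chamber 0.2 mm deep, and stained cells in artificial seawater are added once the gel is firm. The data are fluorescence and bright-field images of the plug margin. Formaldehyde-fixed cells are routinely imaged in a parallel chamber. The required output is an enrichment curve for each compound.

1. Use live cells around a seawater-only plug as the baseline. This choice matters most. Fixed cells can be nearly absent beside the gel, so dividing by their density inflates attraction without limit. Loading probably leaves a stagnant, cell-free layer there. Crossing takes about t = w²/(2D), which for an illustrative 50 µm layer means seconds for swimmers but nearly two hours for fixed cells with D ≈ 0.2 µm²/s.

2. If available, include a swimming mutant lacking the relevant receptor beside the test compound. It reaches the gel without responding and also controls for consumption of the compound.

3. Image every condition at the same time, 15 to 30 minutes after loading, because the profiles evolve. Cover opposite sides of about four independent plugs to reveal uneven loading.

4. Set zero at the gel boundary in bright field. The first visible cells may lie well outside it.

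5. Count cells in parallel bands no wider than 10 µm, since broad bands hide narrow gaps. Divide each density profile by its distant plateau to correct for inoculum differences.

6. Plot the fixed cells separately. Expect a gap followed by a plateau, and record the distance at half the plateau as its width. Do not score this as repulsion.

7. Divide each normalized test profile by the normalized swimming baseline, and rank compounds on these curves. Omit nearly empty bands from any fluorescence ratio, because they report background.

8. Verify the gap with fixed cells around a seawater-only plug. It was described for E. coli in one chamber design, and neither its cause nor a general width is established. It should appear at once, exclude inert cell-sized beads, and admit swimmers. If swimmers also stay out, look for a gel skirt or a misplaced boundary. If it widens, look for flow.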